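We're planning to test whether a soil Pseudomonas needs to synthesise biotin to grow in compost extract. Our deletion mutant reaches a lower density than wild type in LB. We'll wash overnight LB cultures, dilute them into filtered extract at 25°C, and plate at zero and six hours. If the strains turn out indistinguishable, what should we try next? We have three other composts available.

All four composts would share one thing, a brief test of cells that were recently well fed. The effects of feeding can continue after the food is gone. Human cells grown in high glucose, for example, show little oxidation of the protein p53 even when given peroxide in plain buffer, probably because their repair systems remain fuelled.

Your equivalent of that glucose is LB, which contains biotin. Cells need very little and reuse it, so the mutant might keep up in every extract and persuade you that synthesis doesn't matter.

I can only suspect this for your organism, but a mutant that looks deficient in broth may still contain enough cofactor for hours of normal growth elsewhere. Change the preculture first. Find a biotin concentration in defined medium that caps yield without harming viability, and grow both strains with that and with excess. Retest in the original extract, with and without biotin added back, over more generations. If carryover is responsible, the depleted mutant should stall early, and biotin should get it growing again.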